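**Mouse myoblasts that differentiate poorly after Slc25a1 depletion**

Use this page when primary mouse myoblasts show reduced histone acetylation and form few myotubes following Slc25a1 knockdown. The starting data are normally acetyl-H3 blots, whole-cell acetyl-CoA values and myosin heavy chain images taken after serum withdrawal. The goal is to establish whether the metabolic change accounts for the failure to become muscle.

The customary move is to add acetate and ACSS2 and take higher acetyl-CoA as proof of repair, but this assumes that the sources are interchangeable. In airway cells short of citrate export, that treatment can further impair differentiation. Acetate does restore histone acetylation in some ACLY-deficient cells, so the answer for myoblasts needs testing.

1. Base the rescue on citrate, which feeds the normal ACLY route. Check for SLC13A5 and express it if it is lacking, because citrate needs an importer.
2. Compare cells with and without added citrate, and measure it inside them. Without uptake, a negative result says little. Recovery may be incomplete.
3. Add back wild-type and transport-dead carrier at matched levels to establish whether transport matters.
4. Score fusion and early H3K27 acetylation at myogenin, because bulk measurements can improve while fate does not.
5. Separately, test ACSS2, acetate, both and neither in control and depleted cells to reveal benefit or harm. Check the medium first, as its acetate may already be saturating.
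6. Knock down Acly too. If that reproduces the defect, and citrate rescues carrier loss where acetate fails, the evidence favours dependence on the citrate route without proving separate pools.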